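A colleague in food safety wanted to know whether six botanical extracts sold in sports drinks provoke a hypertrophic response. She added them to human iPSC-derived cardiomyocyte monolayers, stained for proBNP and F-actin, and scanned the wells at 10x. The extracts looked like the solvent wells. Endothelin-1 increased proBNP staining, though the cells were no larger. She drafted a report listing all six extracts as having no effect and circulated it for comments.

The report should wait for RNA measurements on all six extracts. With this cell type, neither proBNP staining nor 10x shape measurements can be trusted to reveal a two- to fivefold increase in NPPA or NPPB message. Her control establishes only that the stain detects a very powerful stimulus.

The lack of enlargement is no reason to reject her plates. Endothelin-1 can leave these cells the same size, with around a fifth less detected fiber area and around a third more staining intensity, possibly because they are flat and immature.

I recommend the following repeat.

1. Find a nontoxic dilution of each extract. Apply it for 24 hours, without serum, to cells that have reached day 30. If working in 96 wells, confirm adequate RNA yield beforehand.
2. Keep the solvent and endothelin-1 wells, and add 10 nM bryostatin-1 to represent the moderate activity an extract might have.
3. Run qPCR for NPPA and NPPB, as either could respond alone. Obtain ΔCq by subtracting the average Cq of ACTB and 18S, and express induction as 2^−(ΔCq extract − ΔCq solvent).
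4. Aim for four or five separate differentiations, each contributing one averaged value per treatment.
5. Choose the cutoff from the spread among solvent samples. A value of 1.5-fold is merely an untested opening guess. Write "no effect" only where both positive controls responded and neither gene's confidence interval reaches the cutoff. Test doubtful extracts again.
6. Retain microscopy as corroboration, reading perinuclear proBNP after 24 hours, the last three in brefeldin A, and fiber brightness and area after 48. It can dismiss an extract only once it dependably picks up bryostatin-1.

How widely this imaging weakness applies is uncertain, and the bryostatin-1 wells will show her whether her line shares it. Should an extract raise the transcripts, she can report signaling linked to hypertrophy, but actual growth would need separate evidence.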